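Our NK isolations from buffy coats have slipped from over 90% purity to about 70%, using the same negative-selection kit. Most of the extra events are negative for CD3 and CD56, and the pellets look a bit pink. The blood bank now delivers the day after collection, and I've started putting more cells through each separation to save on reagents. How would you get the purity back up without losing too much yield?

The likeliest problem is red cell and granulocyte carryover from older blood, made worse by overloading the separation. Go back to the kit's stated ratio of cells to cocktail and beads first, then clean up the input.

- Red cells explain the pink pellet and escape many kits. Dilute the buffy coat at least 1:2 in PBS and run the gradient at room temperature, 400 g for 30 minutes, brake off. If it is still pink, add an anti-glycophorin A depletion or a brief ammonium chloride lysis.
- Aged granulocytes become less dense and settle with the PBMCs. Request room-temperature transport, process on arrival, and add a granulocyte depletion step if needed.
- Platelets and monocytes also persist when reagents are stretched. Two spins at 120 to 200 g for 10 minutes remove most platelets.

To tell these apart, stain the product for CD45, CD235a, CD66b, CD14 and CD41 with a viability dye. If purity among live CD45-positive singlets is still above 90%, you mainly have red cells or debris. Splitting one donor between the old and new loading will show what overloading costs you.

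If purity stays low, a second magnet pass usually helps for a modest loss, or ask for same-day delivery. To save reagents, freeze surplus PBMCs and separate only what you need.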